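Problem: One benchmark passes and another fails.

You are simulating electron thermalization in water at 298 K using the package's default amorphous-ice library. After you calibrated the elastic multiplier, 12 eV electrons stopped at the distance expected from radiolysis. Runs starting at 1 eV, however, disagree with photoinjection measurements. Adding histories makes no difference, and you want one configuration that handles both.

Remove the multiplier and replace the elastic library. Ice scatters too weakly to represent the liquid, even with correct isotropic momentum-transfer treatment, so tracks overshoot, chiefly below 20 eV. Scaling hides this only over a limited range. Load liquid-derived elastic mean free paths, set σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and draw angles from the companion distributions. Success varies between groups, so recheck both targets with identical settings: photoinjection distances under 2.5 eV, and about 7–8 nm root-mean-square at 8–14 eV.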